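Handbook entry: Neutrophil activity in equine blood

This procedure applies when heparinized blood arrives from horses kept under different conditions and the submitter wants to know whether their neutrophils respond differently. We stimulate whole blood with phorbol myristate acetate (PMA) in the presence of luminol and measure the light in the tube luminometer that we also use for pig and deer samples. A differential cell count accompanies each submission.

Under the conditions below, horse blood glows brightest at about 50–60 minutes, whereas pig and deer blood peak at about 10–15. A half-hour run therefore misses the equine peak.

1. Reserve the luminometer for at least 90 minutes of recording, so that you capture both rise and decline.
2. Within 30 minutes of sampling, before the cells deteriorate, mix 10 µl blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA (about 0.9 µM final). Substitute buffer for PMA in a second tube to show unstimulated output.
3. Hold tubes in darkness at 37.5 °C, since temperature affects the rate, and read every 5 minutes.
4. Run a few horses first, and lengthen the recording if any maximum lies among the final readings. The expected timing rests on limited evidence from clinical patients, so recheck it after any change of species, PMA concentration or temperature.
5. Divide readings by the neutrophil count, because more cells emit more light.
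6. Compare entire curves in a mixed model with a random intercept per horse and autoregressive errors, because successive readings are correlated.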